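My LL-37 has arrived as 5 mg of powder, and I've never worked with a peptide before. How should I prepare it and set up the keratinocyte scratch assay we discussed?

Make a concentrated stock in sterile water, freeze single-use aliquots, and start with a dose range around 1 µg/mL. I don't have our earlier discussion, so I'm assuming HaCaT cells in 24-well plates.

1. Check the certificate for net peptide content, often 70 to 80% of the powder weight, and for the counterion and endotoxin level.
2. Let the vial reach room temperature, spin it briefly, and dissolve the whole contents to 1 mg/mL of actual peptide, about 220 µM. At 80% content, that takes 4 mL. Swirl gently to avoid foam.
3. Store 25 to 50 µL aliquots at −80 °C in low-binding polypropylene. LL-37 sticks to glass, plastic and filters, so handle it aseptically and dilute just before use.
4. Seed about 200,000 cells per well, grow to confluence, and switch to 0.5% serum overnight. Keep serum low throughout, because it binds LL-37 and promotes closure itself. For primary cells, use their usual medium without EGF or pituitary extract.
5. To separate migration from proliferation, pretreat with 5 to 10 µg/mL mitomycin C for two hours and wash it out.
6. Scratch with an upright 200 µL tip and rinse twice. Marking the plate underside first makes it much easier to find the same fields.
7. Add 0.1, 0.5, 1, 2.5 and 5 µg/mL LL-37 in triplicate, with vehicle and 10 ng/mL EGF as controls. Toxicity becomes a concern around 20 µg/mL in low serum, so check viability in parallel.
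8. Image at 0, 12 and 24 hours, measure the open area in ImageJ, and repeat on three separate days.

If EGF works but LL-37 doesn't, try a fresh aliquot and extend to 10 µg/mL. If neither works, ease the starvation or mitomycin treatment. The usual trifluoroacetate salt is generally fine at these doses, and if scratching peels the cell sheet, removable silicone inserts give cleaner gaps.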